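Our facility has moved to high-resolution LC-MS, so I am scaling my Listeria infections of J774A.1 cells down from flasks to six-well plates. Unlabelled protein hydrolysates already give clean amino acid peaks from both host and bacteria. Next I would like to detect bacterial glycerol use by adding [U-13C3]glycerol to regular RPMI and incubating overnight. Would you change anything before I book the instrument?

Yes, change both the medium and the timing. Regular RPMI has 11 mM glucose, and even 2.5 mM can stop glycerol labelling these macrophages and their bacteria while the cultures thrive. Better resolution cannot recover label that was never incorporated.

Keep glucose until infection, then rinse the wells and use glucose-free RPMI with 2 mM glutamine and 20 mM tracer throughout. Collect at roughly six hours, since extended deprivation injures these cells, and check viability against glucose-fed wells. Should both fractions remain blank, investigate delivery before concluding anything about bacterial metabolism.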